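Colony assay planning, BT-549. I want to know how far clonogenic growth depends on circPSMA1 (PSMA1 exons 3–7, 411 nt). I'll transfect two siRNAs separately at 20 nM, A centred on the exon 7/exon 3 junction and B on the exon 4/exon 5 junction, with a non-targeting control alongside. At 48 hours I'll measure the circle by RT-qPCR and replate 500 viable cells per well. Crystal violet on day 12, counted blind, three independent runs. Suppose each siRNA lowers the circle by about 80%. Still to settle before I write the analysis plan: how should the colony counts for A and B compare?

Consider what each siRNA meets inside a BT-549 cell. A recognises the exon 7/exon 3 junction, which only the circle has. Its half-matches to linear RNA are unlikely to support much cleavage. B recognises the exon 4/exon 5 junction, which is also in ordinary PSMA1 mRNA, so it should cut both efficiently.

PSMA1 encodes an essential core proteasome subunit. A cell given B loses that message over the first day but keeps working with its long-lived proteasomes. At 48 hours it may still count as viable. After replating, each division dilutes those proteasomes while replacements are scarce, so it accumulates undegraded proteins and is likely to arrest or die just when it should be founding a colony. The siRNA fading later won't restore those lost founders.

Expect B to give markedly fewer colonies than A, possibly very few, despite the same 80% circle knockdown. Don't pool them or interpret B as circle dependence. Only A against the non-targeting control estimates that, and its effect could be small. Replace B with a second siRNA offset across the back-splice junction, and confirm that both spare PSMA1 protein and linear mRNA, using primers outside exons 3–7.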